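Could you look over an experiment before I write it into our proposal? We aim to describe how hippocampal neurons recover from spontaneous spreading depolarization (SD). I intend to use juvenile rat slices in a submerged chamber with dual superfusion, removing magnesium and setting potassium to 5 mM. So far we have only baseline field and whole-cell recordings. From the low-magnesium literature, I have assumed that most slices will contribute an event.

Change the species before you submit. Rates from other low-magnesium preparations do not transfer to submerged rat slices, which give seizure-like events in roughly three quarters of cases and hardly any SD. Neither youth nor dual superfusion overcomes that.

1. Use mice and retain dual superfusion. Budget for SD in about four slices out of five, falling to one in five without flow underneath.
2. If the proposal requires rats, induce SD with focal potassium or move to a true interface chamber. Otherwise, rewrite the aim around seizure-like events.
3. Monitor CA3 for a whole hour, as events often take over half an hour to begin and many waves never reach CA1.
4. Identify SD by a DC shift of around −3 mV with a slowly advancing optical front. Seizure-like events give smaller shifts and faint, nearly simultaneous brightening. Count both.
5. Run a pilot, because the evidence for these rates is narrow and strain may matter. Interpret any absence of SD in rats only alongside mouse slices that produce it on the same rig.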